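If a cell contains a protein, must a transgene using that protein's promoter be doing its job there? Consider mouse heart fibroblasts just after an infarction. Most of those containing αSMA show no signal from its fluorescent reporter, probably because the reporter is late. Counting green cells badly undercounts activation.

Or consider cultured cells given a cocktail of plasmids. A cell can take up abundant DNA and still express only part of the cocktail, and we don't know why. In both examples, a plausible proxy overstates how many cells a construct works in.

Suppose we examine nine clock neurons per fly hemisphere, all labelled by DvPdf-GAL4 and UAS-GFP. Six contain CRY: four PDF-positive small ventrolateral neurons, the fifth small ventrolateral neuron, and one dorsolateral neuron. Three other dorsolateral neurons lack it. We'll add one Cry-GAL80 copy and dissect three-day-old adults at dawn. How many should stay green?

Subtracting six from nine assumes that a construct performs uniformly across different kinds of cell. Wherever it falls short, untouched cells remain and carry on as before. CRY is our αSMA, and GAL80 is the transgene expected to follow it. Because this transgene turns fluorescence off, shortfalls give extra green cells, whose contribution we would overlook in later behavioural tests.

The analogy warns us to expect more than three, but the actual number has to be observed. It is about seven. Only the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron go dark. The four PDF cells remain, probably having too much GAL4 for the available GAL80, and the CRY-negative cells apparently remain too.

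Subtraction thus depends on driver and cell type. Image your exact genotype beside siblings without GAL80, identify cells by PDF and PER staining, and follow the projections, since one missing cell body is easily lost in counting variation. Treat this genotype as including PDF neurons in any functional experiment.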